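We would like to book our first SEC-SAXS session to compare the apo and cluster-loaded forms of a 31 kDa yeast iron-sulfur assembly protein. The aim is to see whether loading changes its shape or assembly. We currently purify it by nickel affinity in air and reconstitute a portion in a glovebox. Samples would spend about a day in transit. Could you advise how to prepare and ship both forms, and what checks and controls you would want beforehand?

I would ship both forms frozen, after adding a size exclusion step.

1. Strip residual cluster from one batch with EDTA and dithionite. If the cluster site spans subunits, stray metal may hold even colorless protein as a dimer, so follow with 100 mM dipicolinic acid in 25 mM MOPS pH 7.0 overnight at room temperature. Desalt, and reconstitute half.
2. Gel filter both anaerobically into 25 mM HEPES pH 7.5, 150 mM NaCl, 3% glycerol and 2 mM DTT.
3. Freeze three 60 µL aliquots each at 5 to 10 mg/mL in gastight cryovials. Send them in a dry shipper, with matched buffer separately.
4. Beforehand, check purity, iron and sulfide content, and confirm that spectra and elution profiles survive thawing. If chelation shifts the protein to monomer, confirm the bridge with a cysteine to alanine mutant.

Ask the beamline about anaerobic loading, degassed buffer, 420 nm detection to confirm cluster retention, and MALS for independent masses. Include a mock reconstituted apo control and a threefold dilution of each form, since concentration alone can change assembly.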